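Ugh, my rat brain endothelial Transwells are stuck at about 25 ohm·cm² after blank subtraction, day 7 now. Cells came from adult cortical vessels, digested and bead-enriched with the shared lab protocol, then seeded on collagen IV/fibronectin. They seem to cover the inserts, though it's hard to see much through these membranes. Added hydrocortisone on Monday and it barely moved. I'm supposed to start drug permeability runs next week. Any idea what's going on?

My best bet is contaminating pericytes or smooth muscle cells interrupting the monolayer. They come through bead selection attached to endothelium, and a few patches can short-circuit an insert that looks covered. I'd want at least 150 to 200 ohm·cm² before running drugs.

Fix an insert today, cut out the membrane and stain for claudin-5 or ZO-1, PDGFRβ or smooth muscle actin, and nuclei. Mural cells sitting in breaks confirm contamination. Bare patches, especially at the rim, point to sparse seeding or poor coating, while complete endothelial coverage with ragged junctions points to culture conditions. Also run Lucifer yellow across another insert and a blank. Low permeability would implicate your electrode or calculation.

If it's nearly all muscle, see whether your beads use Griffonia lectin, which can select smooth muscle from rat arterioles digested with Liberase and trypsin. This varies between labs, so check by co-staining a fresh digest with lectin and CD31.

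For contamination, start a fresh prep with 4 µg/ml puromycin for the first two to three days, which brain endothelium survives by pumping it out. It's unlikely to rescue these overgrown inserts. Plating vessel fragments without beads works well with this selection. Passage only once, seeding about 100,000 to 200,000 cells/cm² on freshly coated inserts.

If only the junctions are poor, reduce serum and combine 550 nM hydrocortisone with 250 µM CPT-cAMP and 17.5 µM Ro 20-1724 for 24 to 48 hours. Astrocytes in the lower well help too.

I'd start the new prep now and move the drug runs back a week or two.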